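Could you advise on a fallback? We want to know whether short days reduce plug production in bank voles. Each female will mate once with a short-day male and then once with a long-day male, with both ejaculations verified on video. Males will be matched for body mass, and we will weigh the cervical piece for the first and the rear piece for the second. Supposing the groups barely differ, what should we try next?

Many would first ask whether the short-day males were mating at all, but your video will settle that.

I would look instead at the step where a fragment's location becomes its maker's identity. When two batches of material are packed together, they can merge and then divide at a new place. Part of one batch gets counted with the other, and repeating the procedure only repeats the bias.

Your long-day males always go second. In bank voles, the rear piece may be just a portion of the second plug, with the remainder joined to the first male's material at the cervix, even when the split is clean. You would then be moving mass from the long-day group to the short-day group. A real reduction under short days could shrink, vanish or appear reversed.

Change the measurement before adding animals, and preferably before starting. Individual masses cannot be recovered from these mixed plugs, so leave both blank in suspected cases and say how many there are. Keep each male on his light schedule, allow at least a week without mating, and collect a plug from a female paired with him alone. Compare those masses between treatments. Seminal vesicle mass is another route, provided it tracks single-mating plug mass under both day lengths.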